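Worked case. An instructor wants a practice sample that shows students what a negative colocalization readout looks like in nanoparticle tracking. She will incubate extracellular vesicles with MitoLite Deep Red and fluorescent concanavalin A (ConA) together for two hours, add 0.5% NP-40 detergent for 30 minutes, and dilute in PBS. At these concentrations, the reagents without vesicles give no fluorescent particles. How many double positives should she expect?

Dye aggregates might be feared as a source of false events, but the clean reagent blank answers that.

Less obviously, two labels will meet on the same small particles. One label can suppress another's signal even when their targets differ. With this pair, simultaneous staining can nearly erase MitoLite detection, possibly because ConA blocks access or quenches fluorescence. For that loss to mislead anyone about colocalization, however, there must be double positives left to miss at the time of measurement.

Here the detergent dissolves the vesicle membranes before the sample is read. Colocalization should disappear however well MitoLite stained beforehand. Interference may well occur during the incubation, but it can only push the count toward the same answer.

She should expect essentially no double positives, although many ConA-positive particles may remain, since much of that signal can survive detergent. She can add the dyes together and prepare the sample as planned.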